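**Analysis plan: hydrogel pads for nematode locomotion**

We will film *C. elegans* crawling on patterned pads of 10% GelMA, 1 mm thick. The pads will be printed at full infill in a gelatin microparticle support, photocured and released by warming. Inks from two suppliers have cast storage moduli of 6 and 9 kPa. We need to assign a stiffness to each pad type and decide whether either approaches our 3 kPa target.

Divide each cast modulus by 15–20 for planning, and assign final values only from printed pads. This puts both inks around 0.3–0.6 kPa or lower, as an order-of-magnitude estimate. Neither is likely to reach the target.

A routine allowance for dilution and voids would suggest threefold softening and make the stiffer ink look suitable. However, support particles probably lodge within the ink and melt out, leaving pores however densely the nozzle travels. The resulting loss can far exceed the gap between suppliers.

For each ink, we will prepare three independent print batches with companion castings and log extrusion pressure. We will test 8 mm punches between sandpaper-faced plates at 37 °C, 1% strain and 0.1 rad/s, then repeat at the worms' assay temperature. We will report each batch's cast-to-print ratio and take uncertainty from the prints, which vary more than castings.

The planning divisor has support for only one formulation and bath, so our measured ratios will replace it before we relate crawling speed to stiffness.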